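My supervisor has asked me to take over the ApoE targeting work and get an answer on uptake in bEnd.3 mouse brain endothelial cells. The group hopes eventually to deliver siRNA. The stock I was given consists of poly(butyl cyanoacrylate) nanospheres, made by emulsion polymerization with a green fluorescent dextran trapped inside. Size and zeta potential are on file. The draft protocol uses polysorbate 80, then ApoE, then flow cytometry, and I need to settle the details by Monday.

My first question is what holds the particle together. Polysorbate precoating can destroy uptake when the carrier is an electrostatic complex of siRNA and polycation, and measurements in buffer can miss the damage. My stock consists of solid polymerized spheres, for which this coating is well established. I will follow the draft.

1. I will redisperse the stock and check its size against the file, since aggregates would settle onto the cells and distort the dose.
2. I will stir the spheres with the customary 1% polysorbate 80 for 30 minutes, then pellet and resuspend them to remove free surfactant.
3. I will incubate them with ApoE for an hour, trying a few concentrations because I do not know what this batch needs.
4. I will wash a separate aliquot twice and run it on SDS-PAGE beside an ApoE standard. A tube of protein without particles will show whether ApoE pellets by itself. I will also remeasure size and charge.
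5. I will dose cells with equal particle masses of bare, surfactant-only and fully coated spheres in serum-free medium, keeping volumes and times the same. Untreated wells will give me autofluorescence, and a viability check will show whether the dose is tolerated.
6. I will wash and harvest the cells, then add trypan blue to quench external green fluorescence before cytometry. I will compare median signals across independent preparations.
7. If ApoE raises uptake above the surfactant-only level, I will repeat with receptor-associated protein as a competitor to see whether the LDL receptor family is involved.

That will answer the question for these spheres in these cells. Delivery to the brain would need its own experiment. For Monday, I only have to seed the plates and book the cytometer.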